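Read hastily, a brain imaging result can seem to identify the one layer of an artificial network that corresponds to a hearing region. After all, new listeners give the same layer. But score the match another way, without reweighting the network's features, and a different layer can win.

Vaccine researchers have a related difficulty. Stored rabbit antibodies can give the same potency on retesting, while a new cohort given that very vaccine gives another, and nobody knows why. Each answer is repeatable only while one influential ingredient stays put.

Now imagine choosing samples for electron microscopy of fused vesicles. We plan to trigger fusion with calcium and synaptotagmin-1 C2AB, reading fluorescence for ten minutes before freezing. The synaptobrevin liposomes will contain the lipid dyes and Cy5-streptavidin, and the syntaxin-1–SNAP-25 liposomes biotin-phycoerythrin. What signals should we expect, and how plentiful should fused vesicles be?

We too are viewing a process through one of two defensible arrangements, so consistency will say little about the other. Our probe placement stands where the scoring rule or rabbit cohort stood. Expect that both signals may be strong and repeatable. The same reaction labelled backwards can look much weaker, a fact about this assay that no analogy supplies. We could spend days searching grids for an abundance of products that was never established.

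Because lipid and content amplitudes both depend on who carries the probes, we cannot yet predict that abundance. Before freezing anything, make the reversed pair, verify equal size, lipid concentration and protein incorporation, and run the two side by side from independent preparations. If they disagree, neither is automatically right, and splitting the difference won't give you the extent of fusion.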